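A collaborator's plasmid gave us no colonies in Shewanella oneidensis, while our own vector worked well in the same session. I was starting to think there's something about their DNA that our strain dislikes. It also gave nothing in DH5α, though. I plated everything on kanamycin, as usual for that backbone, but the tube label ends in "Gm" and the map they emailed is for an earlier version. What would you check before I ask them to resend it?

Try gentamicin first. "Gm" almost certainly means this version carries gentamicin resistance in place of kanamycin resistance, which would explain both failures. Getting nothing in DH5α also argues against a problem specific to Shewanella.

1. Retransform DH5α with 1 to 2 µL, recover for an hour, and split between gentamicin at 10 to 15 µg/mL and kanamycin. Include cells without DNA on gentamicin, and your own vector on kanamycin to check competence. Colonies on gentamicin with a clean negative control settle it.
2. Ask your collaborator for the current map, marker, origin and propagation strain. An R6K origin needs pir, so it wouldn't replicate in ordinary DH5α or Shewanella. A ccdB cassette would also kill DH5α.
3. If both antibiotics give nothing, run a few microlitres on a gel to check that there is intact DNA. If the map is still in doubt, whole-plasmid sequencing is cheap and will identify the marker and origin.

Once you have colonies, make a fresh miniprep and a glycerol stock, then repeat the Shewanella transformation on about 15 µg/mL gentamicin, again with a no-DNA control.

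I'd only ask for a resend if the DNA is missing or degraded, or still fails with the right host and selection. In that case, ask for a bacterial stab as well.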